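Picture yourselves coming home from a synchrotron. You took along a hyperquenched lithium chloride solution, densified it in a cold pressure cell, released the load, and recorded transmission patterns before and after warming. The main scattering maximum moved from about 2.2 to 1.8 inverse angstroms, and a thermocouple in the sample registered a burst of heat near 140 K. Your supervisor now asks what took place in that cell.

You will be tempted to say that one amorphous ice turned into another, since water gives nearly those numbers. But a salt-dominated glass softens at almost the same temperature, and as it softens it expands and releases heat. However bright your beam, two end points cannot separate that relaxation from polyamorphism.

So count glass transitions. Make a series running from pure water to a concentrated solution. Bring each glass to 175 K at 1.9 GPa, lower the pressure to 0.15 GPa at 140 K, and quench. This makes the dense state's glass transition visible. In a calorimeter, go just past the first exotherm without crystallizing, anneal for half an hour near 128 K, cool, and heat again.

Here is the part to remember. At 30 K/min, a polyamorphic sample first softens near 120 K, then gives a spike and the exotherm. If it was hyperquenched, its second scan has a different, faint step at 128–136 K. A relaxing sample shows one step near 140–142 K both times, about ten times larger than that faint one, just like your concentrated solution. Could you inspect only the second scan? No, because pressure-amorphized frozen solutions can show a large step there and still be polyamorphic. Ask whether the first scan has lost its lower transition.

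Next, vary the heating rate q from 10 to 50 K/min and plot ln q against the reciprocal onset temperature. The slope is −E/R, with R the gas constant. An activation energy E around 20–40 kJ/mol is water-like, while 60–90 suggests that the solute dominates.

Back at the beamline, take a pattern every 2 K. Do halos coexist and jump, or does one slide over some 10 K? Salt nearly doubles their width, so trust sliding only if calorimetry agrees. Then report continuous relaxation, without calling the product low-density amorphous ice.

Different groups get different results here, so test this picture on your own preparation.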